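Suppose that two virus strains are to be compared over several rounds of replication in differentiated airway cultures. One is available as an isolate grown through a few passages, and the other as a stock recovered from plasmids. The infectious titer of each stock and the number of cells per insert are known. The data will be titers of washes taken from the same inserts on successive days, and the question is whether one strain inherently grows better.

The usual approach gives both strains a multiplicity of infection (MOI) of 0.01, which equalizes only what titration detects. Stocks also contain differing numbers of defective interfering particles, which compete with intact virus and can trigger interferon.

Let a stock contain r such particles per infectious unit. At MOI m, each cell receives an average of r × m. If they land independently, the Poisson probability of receiving none is exp(−r × m). The share of initially infected cells that also receive one is therefore about

f = 1 − exp(−r × m).

Taking r = 20 purely for illustration, f is 2% at 0.001, 18% at 0.01 and 86% at 0.1. Thus 0.01 can leave substantial interference. Dilution shrinks this handicap while leaving inherent differences in place, which leads to the procedure.

1. Because r is unknown, test both strains at 0.001, 0.01 and 0.1, or at least at both ends. Use three or more inserts per condition from a single batch, each receiving m × counted cells in infectious units.
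2. Because f is smallest at 0.001, specify that comparison as primary from the outset.
3. Because small inocula can fail, check that every insert is infected. If any is not, increase the bottom dose about threefold for both strains.
4. Because interference depends on dose, look for a strain-by-dose interaction in a repeated-measures analysis of log titers. Superimpose each strain's curves, watching for peaks that drop when they should simply arrive sooner.
5. Attribute a deficit with flattened curves at higher doses alone provisionally to the stock. A gap across doses before the plateau points to the strain, and one at the lowest dose alone may reflect spread.
6. Check suspected interference through genome-to-infectivity ratios or a defective-genome assay, then see whether an independent stock removes it at the outer doses.

This model is approximate and direct evidence is sparse, so each series must verify that 0.001 is low enough. Single-cycle designs cannot use such dilution and require the stocks to be examined directly.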